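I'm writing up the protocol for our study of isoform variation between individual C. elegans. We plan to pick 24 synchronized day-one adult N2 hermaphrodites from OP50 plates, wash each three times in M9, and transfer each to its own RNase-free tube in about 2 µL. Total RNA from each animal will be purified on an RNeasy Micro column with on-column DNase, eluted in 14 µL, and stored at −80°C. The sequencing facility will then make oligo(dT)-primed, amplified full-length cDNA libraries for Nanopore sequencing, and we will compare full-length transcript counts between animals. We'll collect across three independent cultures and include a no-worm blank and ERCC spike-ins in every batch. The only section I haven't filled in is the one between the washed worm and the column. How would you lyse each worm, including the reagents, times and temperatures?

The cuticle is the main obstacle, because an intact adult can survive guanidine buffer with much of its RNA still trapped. Since you are counting full-length transcripts, the deciding question is how long the RNA spends beside active nucleases while that barrier gives way. A single cut separates a transcript's 5′ end from the tail you prime on. The familiar warm incubation with detergent and proteinase K opens the animal gradually, and nucleases could work for part of that time. Neither shearing nor a column afterwards would repair the damage, and a concentration reading would not show it. I would avoid that risk by breaking the intact worm mechanically in denaturant.

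Prepare mill tubes with one 5 mm RNase-free steel bead and 350 µL of RLT containing 1% β-mercaptoethanol and your spike-ins. Add one washed worm to each and immediately mill at room temperature, starting with 25 Hz for 2 minutes in each rack orientation. Clear the lysate for 3 minutes at full speed, then load the supernatant with an equal volume of 70% ethanol.

One worm gives too little RNA for dependable routine quality checks, so run a pool of about 30 alongside and measure its integrity by capillary electrophoresis.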